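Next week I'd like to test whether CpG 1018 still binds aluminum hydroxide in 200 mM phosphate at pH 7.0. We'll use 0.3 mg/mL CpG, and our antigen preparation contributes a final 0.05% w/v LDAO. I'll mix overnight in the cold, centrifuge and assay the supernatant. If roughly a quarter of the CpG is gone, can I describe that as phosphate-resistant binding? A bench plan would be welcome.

That reading alone wouldn't justify the description. LDAO at 0.05% lowers dissolved CpG 1018 in the absence of aluminum, even in pH 7.0 saline where you see no precipitate. Your missing quarter could reflect detergent-driven loss, true adsorption or both. Normalizing to a control that also contains LDAO won't separate them.

First, find out what happens in your 200 mM phosphate buffer, since laboratories have had differing results with this detergent. Set up replicates of CpG without aluminum, some with 0.05% LDAO and some detergent-free. Put them through the same cold mixing and spin, and measure supernatant absorbance at 260 nm with a matched blank for each. A deficit in the LDAO tubes larger than the variation among replicates tells you the detergent is affecting your assay.

Next, account for LDAO in all your stocks and use the lowest total that keeps the antigen soluble. Antigen-containing mixtures may still lose some CpG at low LDAO, so verify recovery in the complete mixture minus aluminum. When it is fully recovered, add the aluminum tubes and base your claim on their depletion.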